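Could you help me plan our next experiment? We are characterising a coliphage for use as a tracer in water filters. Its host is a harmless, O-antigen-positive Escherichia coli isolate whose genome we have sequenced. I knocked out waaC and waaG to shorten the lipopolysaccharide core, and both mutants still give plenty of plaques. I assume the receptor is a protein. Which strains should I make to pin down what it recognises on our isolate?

Plaques arise whenever a phage finds any workable entrance, including one created by your mutation. Both knockouts shed O-antigen along with core sugars, possibly unmasking a protein. Your intact isolate might still be infected only through the core. This switch is known from Salmonella on limited evidence, so treat it as something to check.

Identify your core type from the genome and choose a gene that adds a side branch. Typhimurium workers use waaB, but your core may need a different choice. Delete it, complement it, and proceed only if silver staining shows an undiminished O-antigen ladder.

Express titres on these strains relative to your isolate, and those on your existing knockouts relative to a new waaL deletion. Please also test adsorption throughout, including the plaque-forming mutants. Try 0.01 phage per cell for 20 minutes and compute 1 − (supernatant titre / cell-free control titre).

Resistance that complementation reverses identifies a required sugar, while sensitivity excludes only that branch. Then knock out candidate proteins in both smooth and rough cells to see where they matter.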